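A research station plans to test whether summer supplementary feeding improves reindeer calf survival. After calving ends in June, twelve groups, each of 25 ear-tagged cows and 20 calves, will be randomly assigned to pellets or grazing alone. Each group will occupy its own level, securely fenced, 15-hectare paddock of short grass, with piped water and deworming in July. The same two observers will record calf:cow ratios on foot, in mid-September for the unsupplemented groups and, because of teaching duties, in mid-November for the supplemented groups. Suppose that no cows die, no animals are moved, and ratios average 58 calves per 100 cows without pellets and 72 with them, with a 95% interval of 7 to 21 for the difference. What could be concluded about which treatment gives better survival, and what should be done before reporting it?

The obvious objection is that treatment is completely confounded with counting date, which might seem to forbid any conclusion. Whether it does depends on which way two extra months can move the ratio.

Every group starts at 20/25 = 80 calves per 100 cows. Calving has ended, no cows die, and no animals enter or leave, so the true ratio can only stay level or fall. The supplemented groups, at 72 in November, must therefore have stood at 72 or more in September. Likewise, the unsupplemented groups could be no higher than 58 by November. The mismatch works against pellets.

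Counting error could upset that argument if calves were missed mainly in September. However, the same observers are counting small, enclosed groups on level ground with short grass, leaving little scope for concealment. Larger November calves might be mistaken for cows, but the cows are tagged, and that mistake would lower the supplemented ratio anyway. Paddock quality is handled by randomization, and water and deworming are common to both treatments. Chance is an unlikely explanation, since the interval, taken as based on the twelve groups, excludes zero.

Survival was thus 58/80 = 72.5% to September without pellets and 72/80 = 90% to November with them. The observed advantage of 72 − 58 = 14 calves per 100 cows can only equal or understate the advantage on either common date. The lower confidence limit of 7 remains conservative, whereas 21 should not be read as a ceiling on the same-date effect.

It can be concluded with high confidence that pellets gave better calf survival into autumn under these conditions. No recount or adjustment is needed before reporting that result. The report should state both counting dates and describe the difference of 14 as a conservative estimate of the benefit.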